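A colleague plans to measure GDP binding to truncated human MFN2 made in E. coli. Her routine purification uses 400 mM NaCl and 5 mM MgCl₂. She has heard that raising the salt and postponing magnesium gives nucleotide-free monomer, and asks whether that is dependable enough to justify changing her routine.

Yes, it works for this protein. Her routine buffers would give mostly dimers carrying host nucleotide, distorting the binding curve. She should lyse and run Ni-NTA in 1 M NaCl, dialyze overnight in 800 mM NaCl, and first supply magnesium during gel filtration. The resulting empty monomer binds nucleotide, though sometimes at only around half the theoretical capacity. I recommend making the change, confirming emptiness by HPLC of a denatured aliquot and mass by light scattering, and letting the number of sites float in her fit.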